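Dear student,

A glance at a wide clear zone around a norfloxacin disc might persuade you that a staphylococcus is treatable with the related drug levofloxacin. But resistant Staphylococcus pettenkoferi can pass the cutoff used for the genus, probably because this species normally gives such large zones that even shrunken ones look respectable.

What a signal means depends on the population in which its meaning was worked out. Where the signal comes more easily, the old rule reads too much into it. Keep that in mind as we turn to your project.

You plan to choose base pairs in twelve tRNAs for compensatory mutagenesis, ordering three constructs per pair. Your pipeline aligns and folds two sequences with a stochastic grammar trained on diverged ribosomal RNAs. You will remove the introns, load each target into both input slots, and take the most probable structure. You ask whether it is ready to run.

Your inputs differ from the training examples in something the predictor uses as evidence, so it may give that evidence a weight it no longer deserves. Conservation is your wide zone, and a duplicated sequence is your unusual species. The grammar apparently learns that conservation favours pairing, but a copy is conserved everywhere, loops included. You would buy constructs to test pairs that don't exist.

The disc misses resistance, whereas the grammar's trouble is overcalling. Judging from the one model examined, expect self-comparison to recover no more true pairs than single-sequence folding, while the percentage of its tRNA predictions that are correct drops by about ten points. Before ordering anything, please give each target a homolog of about 55–80% identity as its partner. Where you have none, choose your pairs from the single-sequence grammar.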